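A viability assay is meant to tell whether thawed cartilage microtissues are fit to use. It can pass a batch whose surface cells have died, since the surface holds few of the cells. Imaging where the dead cells lie exposes damage that later leaves poor seams when the pieces fuse.

A phase-locking score is meant to tell whether a neuron follows a rhythmic current. Spikes clustered half a cycle apart offset each other, leaving a low score, although a histogram shows two sharp peaks. Both summaries discard the distribution that contains the effect.

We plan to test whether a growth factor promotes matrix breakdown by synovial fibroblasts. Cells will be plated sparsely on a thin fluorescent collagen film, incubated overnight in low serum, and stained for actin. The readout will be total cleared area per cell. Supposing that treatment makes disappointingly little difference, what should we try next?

This total also throws away position. Film between the cells could be the overlooked surface layer, with unchanged digestion beneath them acting as the healthy core. Cancellation like the neuron's would require one compartment to fall as the other rose, but dilution alone could make us discard an active factor.

Before raising the dose, rescore the images. With melanoma cells on gelatin, degradation away from cells can change far more than that beneath them, probably through protease shed on vesicles. Whether fibroblasts on collagen do likewise needs checking. Make filled actin masks, then calculate underlying spots per degrading cell and outside spots per cell-free area, using degraded area wherever spots merge. Compare the outside values with film incubated without cells. If a distant effect emerges, track treated and untreated cells on that same film, since a growth factor could increase wandering. Equal speeds would argue against extra travel and justify seeking the protease in conditioned medium.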